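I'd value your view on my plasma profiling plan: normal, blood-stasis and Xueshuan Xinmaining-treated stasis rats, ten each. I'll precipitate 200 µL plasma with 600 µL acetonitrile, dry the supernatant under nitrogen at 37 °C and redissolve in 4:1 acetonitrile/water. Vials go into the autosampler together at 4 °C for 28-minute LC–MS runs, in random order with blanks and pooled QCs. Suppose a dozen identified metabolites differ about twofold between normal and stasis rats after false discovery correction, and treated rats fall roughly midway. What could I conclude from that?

If this conclusion proved wrong despite clean blanks and tight QCs, the likeliest hiding place would be before the pool was made. Stasis blood may be harder to draw, and haemolysis or platelet activation can change plasma metabolites that the instrument then measures faithfully. To explain the result, however, such damage would have to be about twofold, track the groups and be halved by treatment. That is unlikely for a dozen metabolites with prompt, uniform collection, although platelet-derived or red-cell-rich compounds deserve a check against haemolysis and collection records.

Preparation could also conceal reproducible losses. Drying at 37 °C can degrade labile compounds, and 80% acetonitrile redissolves very polar ones incompletely. These losses should be similar fractions in every group, narrowing coverage while preserving ratios. Changes during the roughly 14–20 hours in the autosampler are limited by cooling, spread across groups by random order and visible in the QCs.

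A last possibility lies in selection. Metabolites chosen for a large normal-versus-stasis difference tend to have somewhat exaggerated stasis values, so an independent group can look slightly improved even with an inert tablet. Producing a full halfway shift this way would require the selected differences to be largely chance. That is unlikely for twofold changes surviving false discovery correction, though borderline hits may have their recovery overstated.

The reasonable conclusion is that the stasis model alters these twelve plasma metabolites and that treatment partly shifts them towards normal. A direct treated-versus-stasis comparison, with confidence intervals, should support the claim for each metabolite, since a gap of roughly 1.4-fold will not necessarily be significant with ten rats per group. They are candidate markers of the model and of treatment response. They do not by themselves identify the tablet's targets or show that blood flow improved, which would require haemorheological or coagulation measurements.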